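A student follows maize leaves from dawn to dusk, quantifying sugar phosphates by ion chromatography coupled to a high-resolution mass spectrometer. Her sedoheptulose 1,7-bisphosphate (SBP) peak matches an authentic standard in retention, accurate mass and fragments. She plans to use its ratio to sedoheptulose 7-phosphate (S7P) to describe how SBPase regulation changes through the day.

**Does matching the standard prove this SBP is photosynthetic?**

No. Most of maize's signal can come from an inactive pool or an indistinguishable compound. Accurate mass excludes neither.

**What should she measure?**

She should feed illuminated leaves ¹³CO₂ for an hour at each time of interest, checking that S7P labels strongly. Multiplying each amount by one minus its unlabelled fraction at plateau estimates the active pool, assuming that pool turns over completely.

**What if she cannot label?**

She should call the ratio unvalidated and keep only conclusions that hold without SBP.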